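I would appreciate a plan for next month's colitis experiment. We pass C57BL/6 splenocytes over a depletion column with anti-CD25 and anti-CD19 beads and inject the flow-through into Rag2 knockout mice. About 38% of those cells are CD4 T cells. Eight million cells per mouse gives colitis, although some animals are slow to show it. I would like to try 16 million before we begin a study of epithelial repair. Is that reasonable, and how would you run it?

Colitis in these mice arises when donor T cells expand in a host without lymphocytes and react to gut microbes with too little regulation. Adding T cells ordinarily gives similar or earlier disease. The exception comes with CD25-depleted whole spleen, where a doubled dose can protect. There, about 6 million conventional CD4 cells combine with B cells and leftover CD25−Foxp3+ cells to rebuild a regulatory population, and all three are required.

Your column also contains anti-CD19 beads. They remove the donor B cells, and Rag2 knockouts have none of their own, so that route to protection is closed. You can increase the dose and expect colitis. I would run it as an ordinary dose change.

1. Prepare the cells as before, scaling the beads and column capacity to the larger harvest. Run your routine purity stain for CD4, CD25 and CD19 on the flow-through.

2. Count viable cells and record the CD4 dose. Sixteen million multiplied by 0.38 is about 6.1 million, which is a colitogenic number without B cells.

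3. Randomize recipients matched for age and sex to 8 or 16 million cells from one preparation. Mix the groups within cages, and keep the injection route and volume the same.

4. Record baseline weights, then weigh the mice and score their stools at least twice weekly. Move to daily checks once signs appear, and apply your approved humane endpoints, since the higher dose may act sooner.

5. Collect colons on a fixed day, around day 28, and have the sections scored blind. Weight alone is an unreliable guide to inflammation.

6. Compare onset, histological scores and variation between animals. Adopt 16 million if it gives more consistent disease while leaving enough time to study repair. Faster onset is not guaranteed, so if the groups look alike, stay with 8 million and save the donors.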